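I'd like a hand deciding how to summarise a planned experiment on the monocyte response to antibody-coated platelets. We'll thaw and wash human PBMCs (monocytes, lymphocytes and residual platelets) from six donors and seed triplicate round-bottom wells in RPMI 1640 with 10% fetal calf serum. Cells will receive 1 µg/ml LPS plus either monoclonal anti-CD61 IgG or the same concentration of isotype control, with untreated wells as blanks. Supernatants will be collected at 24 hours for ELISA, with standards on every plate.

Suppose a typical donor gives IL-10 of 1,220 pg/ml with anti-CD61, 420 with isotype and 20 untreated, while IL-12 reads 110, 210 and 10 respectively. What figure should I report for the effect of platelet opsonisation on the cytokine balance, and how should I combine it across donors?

Report the fold change in the IL-10:IL-12 ratio with anti-CD61 relative to isotype, which for this donor is a sixfold shift towards IL-10. Combine the six donors as a geometric mean with a 95% confidence interval.

After subtracting the untreated blanks, IL-10 is 1,200 versus 400 pg/ml, a threefold rise, and IL-12 is 100 versus 200 pg/ml, a halving. The ratio therefore moves from 2 to 12. Give both individual changes alongside it, since a ratio alone hides which cytokine moved. Isotype is the right reference because those wells share the LPS, the platelets and the IgG concentration.

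With a mixed preparation, one might ask whether the antibody also coats lymphocytes enough to produce the effect. For that, they would have to rival platelets as IgG-coated targets. Each platelet carries roughly 80,000 copies of CD61 on a very small surface, and residual platelets commonly outnumber the leukocytes in PBMC preparations. Lymphocyte expression is slight by comparison, and Fc receptor signalling depends on densely clustered IgG. Platelets will be the dominant coated target, so it is reasonable to describe this as the effect of platelet opsonisation.

For each donor, average the triplicates, subtract the blanks, calculate the fold change in the ratio and take its logarithm. Calculate the mean of those six logs and its interval, which is the mean plus or minus 2.57 standard errors, then back-transform. A one-sample t test of the logs against zero gives the paired comparison, with n equal to six. Working within donors on a log scale keeps high cytokine producers from dominating and treats doubling and halving symmetrically. Plot all six fold changes on a log axis, with a line at one, so readers can see how consistent the shift is.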